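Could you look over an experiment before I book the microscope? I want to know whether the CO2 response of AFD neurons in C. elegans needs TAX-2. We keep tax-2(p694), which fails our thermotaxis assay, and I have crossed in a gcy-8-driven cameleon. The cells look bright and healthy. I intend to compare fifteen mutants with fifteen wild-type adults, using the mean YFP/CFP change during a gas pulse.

Image the null tax-2(ot25) alongside p694, and score each response phase separately. Despite its behavioral defects, p694 is a promoter deletion and may not act as a null in AFD. The late CO2 rise is enhanced in p694 but absent in ot25, for unresolved reasons, so your strain alone would suggest that it needs no TAX-2. Neither allele abolishes the whole response.

Cross in the same sensor, keep dim progeny, and confirm genotypes by sequencing, because the null weakens gcy-8 expression. Lengthen its exposures and record wild-type controls at matching settings. Give 10–20 animals per genotype three-minute pulses of 3% CO2 in 21% O2 over several days, including mock switches.

A pulse average can cancel the initial dip against the rise, so calculate (Rf − R0)/R0 three times, adjusting these windows to your wild-type traces.

| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Last 30 s before onset | Last 30 s of pulse |
| Removal spike | 16–8 s before removal | 8–16 s after removal |

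Call a phase absent only if a wild-type-sized change would exceed the noise.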